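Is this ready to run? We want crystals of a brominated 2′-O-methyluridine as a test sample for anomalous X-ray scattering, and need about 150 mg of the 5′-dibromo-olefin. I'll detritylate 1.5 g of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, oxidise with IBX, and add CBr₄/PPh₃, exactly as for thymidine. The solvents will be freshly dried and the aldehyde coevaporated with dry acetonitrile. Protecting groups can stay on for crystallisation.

Most people would ask about water quenching the ylide, but your drying covers that.

I'm more concerned that you're changing the substrate while assuming that a previously idle part of it will stay idle. A spectator group may be harmless only because it can't reach the reacting centre, and a substituent elsewhere can shorten that distance.

Your spectator is the uracil. The 2′-O-methyl group is thought to tip the sugar into a shape that lets the base react with the 5′-aldehyde, though that hasn't been established. The practical outcome is an extremely poor yield and a very polar product that longer stirring won't convert. You're unlikely to get your 150 mg.

So add one step at the front: benzoylate N3 while the 5′-oxygen is still tritylated. Use 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine, for 3–4 hours at room temperature. After detritylation, look for loss of the imide NH and a benzoyl carbonyl near 168–170 ppm. Your remaining two steps should then give 50–55%. The benzoyl can stay on for your crystals, so add 104 g/mol to the formula weight.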